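"The trait came back, so the gene worked" can be a mistaken reading when a sugar induces a replacement gene in a bacterial metabolic mutant. Some sugars restore the trait unaided, galactose probably through a metabolic detour. The revealing control is inducer without the gene.

Similarly, jellyfish embryo cells may swivel around transplanted knockdown tissue because it sits badly, probably straining its surroundings or altering adhesion. Researchers therefore use control transplants, and confirm the effect by injecting a single cell without surgery.

Both treatments bring along more than the feature being studied.

**Exercise**

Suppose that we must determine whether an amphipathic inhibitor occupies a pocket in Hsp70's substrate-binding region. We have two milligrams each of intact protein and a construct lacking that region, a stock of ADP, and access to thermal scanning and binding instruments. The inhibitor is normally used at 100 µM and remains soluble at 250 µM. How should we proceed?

**Solution**

This molecule also brings something extra, a soap-like character, whose effects an untreated reference would attribute to pocket binding. That character corresponds to the sugar's metabolism or the transplant's bulk. If the deleted region attracts such molecules, probably through exposed hydrophobic surface, we could invent a site. We cannot simply strip away the inhibitor's specificity as we would omit a gene, so we need an unrelated stand-in and a second method.

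CHAPS detergent can shift intact Hsp70 by 1–2°C and spare the truncation, so that result alone locates nothing. Scan each construct at 7.5 µM with vehicle, inhibitor, ADP and CHAPS, keeping inhibitor and CHAPS at 100 µM. Findings are inconsistent across laboratories, so see whether your detergent shift is upward or downward, and how large. Then titrate by surface plasmon resonance, halving from 200 µM. Claim the region only if binding levels off, stoichiometry is reasonable and the constructs agree.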